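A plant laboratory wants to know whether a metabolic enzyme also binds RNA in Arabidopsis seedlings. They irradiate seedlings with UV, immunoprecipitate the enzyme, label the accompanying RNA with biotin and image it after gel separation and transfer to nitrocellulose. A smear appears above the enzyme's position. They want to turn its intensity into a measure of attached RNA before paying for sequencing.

Start with what produces the light. After subtracting local background, the signal is S = C + B, where C comes from crosslinked RNA and B is independent of UV. Reading S as C assumes that B is zero. However, non-crosslinked RNA can transfer to nitrocellulose and remain there.

Two unknowns require a second measurement. Process an equal mass of unirradiated seedlings alongside, and measure the same region of the same membrane at one unsaturated exposure. This gives N ≈ B. Hence C ≈ S − N, and the background fraction is approximately N/S.

That fraction is commonly somewhat below 0.1 and occasionally 0.2 or higher, though the evidence is narrow and plants may differ. Treat values above roughly 0.2 as a prompt to investigate.

Because B depends on supplier and product, splitting samples across two membranes tests its origin: a fall in N implicates the membrane. RNA already present in the membrane misses the labelling step and enters neither term. It needs a separate check for foreign input reads, and a less contaminated product can have larger B.

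Finally, B measures quantity and does not establish false peaks. Input-normalized eCLIP profiles generally change little, which you can check against replicate agreement.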